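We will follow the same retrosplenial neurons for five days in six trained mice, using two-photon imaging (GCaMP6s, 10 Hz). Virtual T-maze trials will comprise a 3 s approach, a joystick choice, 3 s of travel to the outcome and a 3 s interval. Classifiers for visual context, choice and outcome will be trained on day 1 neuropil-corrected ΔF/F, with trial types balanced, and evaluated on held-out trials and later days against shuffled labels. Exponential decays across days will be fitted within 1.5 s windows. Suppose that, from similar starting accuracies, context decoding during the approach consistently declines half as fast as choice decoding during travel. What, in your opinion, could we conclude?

The signal begins as spikes, which become calcium and then GCaMP6s fluorescence lasting roughly one to two seconds. Fine timing is lost at this step, and little more is lost by sampling at 10 Hz. Some approach activity therefore spills into early travel, while the previous outcome has largely faded over the 3 s interval. To create a twofold difference in decline, that spillover would have to supply much of the decodable information and itself change across days. With trial types balanced, lingering context does not predict choice, and any stable context signal that did help would tend to narrow the gap. The later 1.5 s window of each phase also contains much less carryover.

Fluorescence next becomes ΔF/F for each matched cell. Neuropil correction removes most of the surrounding signal, while shifts in focus or registration can lose some of the cell's own and mimic drift. Both classifiers use the same cells in the same sessions, however. Such losses could speed both declines, but would have to fall selectively on choice cells across mice to explain the difference, which is unlikely.

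The traces then pass through fixed day 1 weights to become accuracies and decay rates. Information that moves into a different activity pattern is left behind, so declining accuracy shows that the original readout is becoming outdated, even if the variable remains encoded. Similar starting accuracies remove the main concern that one classifier merely has more signal to spare, and shuffled labels establish the floor.

The reasonable conclusion is that the retrosplenial population code for visual context during approach is more stable than the code for choice during travel, with its day 1 readout decaying at about half the rate over these five days. Slow calcium signals blur the phase boundaries but should not overturn that result.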